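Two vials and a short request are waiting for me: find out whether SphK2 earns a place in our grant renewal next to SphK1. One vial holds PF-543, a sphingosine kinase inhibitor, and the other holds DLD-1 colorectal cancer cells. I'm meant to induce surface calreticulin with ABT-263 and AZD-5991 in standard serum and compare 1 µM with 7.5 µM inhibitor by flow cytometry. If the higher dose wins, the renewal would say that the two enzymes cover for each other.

I expect the higher dose to win, since enhancement in these cells grows across micromolar doses in standard serum. It still wouldn't show that the enzymes cover for each other. For that, blocking SphK1 by itself would have to fall short, and I'd never have tried a clearly selective dose.

In fact, 100 nM PF-543 gives DLD-1 about 40% more calreticulin with this drug pair when the serum is delipidated. SphK2 inhibition takes micromolar amounts, so SphK1 probably accounts for that gain. I can't assume 100 nM fails in standard serum, so I'll try it in both.

On day one, I plate in complete medium. Twenty-four hours later, I rinse and move the cells into 5% standard or 5% delipidated fetal bovine serum, lot-matched. I want the death drugs to give about equal, submaximal staining in the two, and I'll start the delipidated side at 0.25 µM ABT-263 and 0.125 µM AZD-5991.

Wells with and without those drugs then get vehicle, 100 nM PF-543, or 5 µM as a positive control. After 20–24 hours I stain, and within each serum I take the ratio of drugs with inhibitor to drugs without it.

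Success at 100 nM in standard serum lets me stay there. Success only after delipidation moves me to that medium. In that event, I can test the guess that serum's sphingosine-1-phosphate, the enzymes' product, masks inhibition. I'd add it back on albumin at the level measured in my standard medium, beside an albumin-only control. Losing the gain only with the lipid would support masking, while keeping it would point to drug binding or other lipids. Failure in both sera means checking my positive control and SphK1 inhibition first.

Last come the individual knockdowns, where the true target's loss should resemble PF-543 and blunt its added effect. I'll draft the aim after seeing those.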